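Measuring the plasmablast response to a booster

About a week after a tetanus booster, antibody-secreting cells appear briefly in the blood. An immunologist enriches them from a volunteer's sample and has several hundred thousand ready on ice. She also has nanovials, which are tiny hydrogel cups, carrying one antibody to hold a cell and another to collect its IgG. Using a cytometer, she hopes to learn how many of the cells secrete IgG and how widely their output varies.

Mix soluble anti-IgG into the cold cells first, at 25 µg/mL, and only afterward introduce the nanovials. The reagent soaks up antibody that escapes while all the cups share one liquid. It should be unconjugated, as a biotin tag could attach it to the cups' streptavidin.

Chilling alone seems sufficient, but these cells are so productive that a trickle of their normal output can mark their neighbors. No later wash removes that mark, and the count of secretors comes out too high.

Allow about 1.4 nanovials per cell, mix for 30 seconds, add 1 mL of cold, biotin-free medium and wait an hour on ice. The soluble antibody has now done its job and would only compete with the measurement. Rinse it away on a 20 µm strainer while everything is still cold.

Give the cells just half an hour in fresh medium at 37 °C before staining on ice. With more time, cups can fill and unequal producers look equal.

The best dose is not well established. Try loading with and without it, and confirm that IgA and IgM cells lose signal while the brightest cells keep theirs.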